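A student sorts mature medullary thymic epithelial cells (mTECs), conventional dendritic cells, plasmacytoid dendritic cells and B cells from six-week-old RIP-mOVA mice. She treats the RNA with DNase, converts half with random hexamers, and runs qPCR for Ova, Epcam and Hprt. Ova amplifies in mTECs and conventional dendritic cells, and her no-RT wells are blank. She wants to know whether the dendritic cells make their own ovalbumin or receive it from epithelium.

**1. Should she attribute the dendritic cell signal to stray mTECs?**

She should test that idea before accepting it. Ordinary qPCR is expected to detect Ova in multiple RIP-mOVA antigen-presenting subsets, although it detects Ova only in mature mTECs in RIP-OVAhi. Restriction cannot be inferred from their shared promoter or from chimeras tracing tolerance to stroma.

For Ova and Epcam separately, she subtracts the Hprt Ct to obtain ΔCt, subtracts the mature mTEC ΔCt to obtain ΔΔCt, and calculates 2^(−ΔΔCt). Relative Ova far above relative Epcam argues against carryover. She should assess every subset, using its nontransgenic counterpart as the negative.

**2. If carryover is unlikely, has she demonstrated Ova mRNA in dendritic cells?**

She has not, because hexamers also copy antisense RNA, which gives an identical amplicon. DNase and blank no-RT wells cannot exclude it, and oligo-dT would copy it too if it were polyadenylated.

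The decisive step is to divide her remaining RNA among three reverse transcriptions. One contains only the reverse primer, to copy sense RNA. Another contains only the forward primer, to copy antisense RNA. The third contains enzyme but no primer, to measure self-priming. If that background is substantial, she switches to tagged primers. She converts Ct values to copies with standard curves, subtracts background, and reports sense copies S and the fraction S/(S+A), where A is antisense copies. Because the assay needs local validation, she checks it by in situ hybridization for sense Ova with cell markers.

**3. What would justify concluding that the antigen was transferred?**

Sorted dendritic cells must lack sense transcript and still stimulate Ova-specific T cells without added peptide. Antisense transcription is only a plausible explanation, so they may truly express Ova. If sense RNA is present or the strand stays unresolved, either source is possible. RIP-OVAhi with verified restriction offers a cleaner test, although its antigen is secreted rather than membrane-bound.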